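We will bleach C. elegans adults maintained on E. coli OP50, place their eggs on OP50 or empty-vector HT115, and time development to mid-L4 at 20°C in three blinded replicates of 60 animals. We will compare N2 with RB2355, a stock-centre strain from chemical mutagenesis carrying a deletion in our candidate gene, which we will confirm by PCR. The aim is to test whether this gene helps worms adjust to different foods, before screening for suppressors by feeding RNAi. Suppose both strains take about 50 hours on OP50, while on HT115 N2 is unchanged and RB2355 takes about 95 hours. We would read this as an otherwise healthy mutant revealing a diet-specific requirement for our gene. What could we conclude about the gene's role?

A delay of 45 hours would be far beyond staging error, particularly with blinding and three replicates. Bleach damage is an unlikely explanation, since similarly treated mutant eggs develop normally on OP50. Normal N2 development on HT115 also shows that those plates can support growth. The result would therefore establish a real difference in how the two strains respond to the diets.

Assigning that difference to the candidate gene is a further step. Comparing a mutant with N2 identifies a gene's role when the strains are otherwise essentially identical. RB2355 came from chemical mutagenesis, and no outcrossing is described. Such strains can carry hundreds of additional variants, including many that alter proteins. PCR will confirm that the deletion is present, but says nothing about whether it causes the delay, and every replicate will carry the same background.

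Normal growth on OP50 might seem to show that this background is harmless. However, worm stocks are routinely recovered and propagated on OP50, so mutations that badly impair growth on that food tend to be lost, whereas those that matter only on HT115 face no such selection. The two bacteria come from different E. coli lineages and differ nutritionally. An unrelated metabolic mutation could thus be silent on OP50 and severe on HT115, producing exactly the proposed result. Neither the size nor the diet specificity of the effect distinguishes that from a requirement for the candidate.

This matters for the next stage, because a feeding RNAi screen on HT115 could yield convincing suppressors of the wrong mutation. Outcrossing would reduce the risk, but could retain variants linked to the deletion. An independent allele would test the gene directly.

The supportable conclusion is that RB2355 has a diet-dependent developmental delay, with the gene's role still unestablished. Before screening, make a clean CRISPR deletion of the candidate in your N2 stock and time it alongside both strains on both foods. Attribute the requirement to the gene, and proceed with the screen, only if that allele reproduces the HT115 delay.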